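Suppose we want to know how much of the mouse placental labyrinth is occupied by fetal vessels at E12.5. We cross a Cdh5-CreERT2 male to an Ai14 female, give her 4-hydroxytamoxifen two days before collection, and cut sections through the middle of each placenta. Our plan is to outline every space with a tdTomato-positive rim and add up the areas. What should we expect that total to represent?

It will represent fetal vessels plus maternal blood spaces, so it will be too large. Most fetal endothelium turns red, as do most placental hematopoietic progenitors. But so do sinusoidal trophoblast giant cells and the MCT1-positive first layer of syncytiotrophoblast, and those cells face the mother's blood. Look up into the decidua and you will see brightly labeled invasive trophoblast around her vessels as well.

Would any trophoblast marker warn you? No. MCT4 marks the second syncytial layer, which stays unlabeled, so it would reassure you falsely.

Instead, stain for tdTomato together with MCT1, at 1:200, and Endomucin, using the goat antibody at 1:200. Do the same on Cre-negative placentas from a dosed mother, where any red signal is background or reporter leak. Cre-dependent red signal in cells that have MCT1 and lack Endomucin is labeled trophoblast.

Now, here is the step that rescues your measurement. Draw your vessel outlines from the Endomucin channel, add up those areas, and only then score tdTomato within them.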